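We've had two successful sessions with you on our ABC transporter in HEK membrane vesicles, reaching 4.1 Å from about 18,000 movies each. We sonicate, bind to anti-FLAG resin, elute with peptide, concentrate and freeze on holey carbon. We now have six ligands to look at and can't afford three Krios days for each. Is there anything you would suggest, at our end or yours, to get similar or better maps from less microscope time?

The biggest gain is probably more transporters per image. Vesicles tend to stick to carbon and avoid holes, so try graphene oxide or 2 nm continuous carbon, incubating for one to five minutes before blotting. Graphene oxide adds less background, which matters for a protein this size. Alternatively, apply sample two or three times to your current grids, blotting between applications.

Add a size exclusion step after elution, such as Superose 6, and concentrate and freeze the void peak. This can improve contrast and vesicle distribution, probably by removing free protein that survives the washes, concentrates with the vesicles and adsorbs to supports. The gain for your sample is uncertain, so check recovery and compare 2D classes with and without the column at matched vesicle concentration and ice thickness. Sephacryl S-500 is an alternative if you also want to favour the smaller vesicles, which allow thinner ice.

At our end, 18,000 movies in three days is about 250 per hour. Beam-image shift with several shots per hole can often double that, depending on the camera. We would screen beforehand on a 200 kV microscope, load several ligands together, and process live, stopping when resolution plateaus. Twice the particles at twice the speed would bring each ligand under a day.

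Use your existing data to train a picker, and reconstruct half and quarter subsets to estimate how many particles you need. If both sessions captured the same state, merge them too.

Since 4.1 Å is marginal for placing ligands, pilot your tightest binder first at saturating concentration. If alignment remains limiting, add a rigid Fab or, where it suits the question, trap one conformation. Split one preparation across all six ligands once that works.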